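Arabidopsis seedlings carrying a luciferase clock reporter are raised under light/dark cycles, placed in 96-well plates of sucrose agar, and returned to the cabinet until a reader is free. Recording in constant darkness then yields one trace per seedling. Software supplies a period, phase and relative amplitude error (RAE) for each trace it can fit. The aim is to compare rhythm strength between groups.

Extra light/dark cycles in wells can progressively damp rhythms, initially delaying them about an hour apiece. The flattest traces fail fitting and disappear from the average, which therefore understates the damage. Give each failure the worst RAE, 1. For N seedlings with F failures, it follows that mean RAE = (sum of fitted RAEs + F) / N. Report F/N too. This score still reflects waiting, so transfer every group late in the day and record from that dusk. The evidence is narrow, so check locally using age-matched seedlings held for zero to three cycles.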